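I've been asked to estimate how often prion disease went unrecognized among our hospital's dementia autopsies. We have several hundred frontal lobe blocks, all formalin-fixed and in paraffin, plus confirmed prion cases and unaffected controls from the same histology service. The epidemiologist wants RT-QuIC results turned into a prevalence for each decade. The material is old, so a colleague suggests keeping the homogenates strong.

Missed cases should be rare, so even a few false calls could dominate my estimate. Strong dewaxed homogenate will probably amplify. My worry is that negatives can also react at 10⁻² or 10⁻³, though not every laboratory finds this.

These blocks may have shared a microtome with confirmed cases. I'll shave each with a new blade and sample with a second. Suspect samples and reactive controls get recut likewise, since contamination can survive a simple rerun.

Then I need dozens of negatives, matched for formic acid exposure, titrated beside strong and weak positives from 10⁻² through 10⁻⁸. I'll commit to whichever dilution separates them best, beginning with 10⁻⁴ tissue, a thousandfold dilution of 10% homogenate.

A case counts when at least two of four wells rise and its mean peak clears the negatives' mean by over five standard deviations. Single wells mean four more, judged together.

Independent known blocks will supply error rates for the prevalence calculation. Anything reacting only when concentrated goes for immunohistochemistry and gets reported separately.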